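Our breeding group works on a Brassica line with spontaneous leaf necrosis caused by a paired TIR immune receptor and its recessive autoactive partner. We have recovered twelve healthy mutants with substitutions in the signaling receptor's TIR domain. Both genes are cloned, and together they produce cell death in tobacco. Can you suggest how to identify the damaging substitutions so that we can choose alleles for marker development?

The standard test coexpresses each full-length mutant with its partner, but overexpressed pairs can keep killing tissue despite TIR damage. You could reject useful alleles that way.

Add an assay of the domain alone. First find a tagged wild-type TIR fragment that reliably kills tobacco tissue. Without one, this approach does not apply, and it cannot assess changes outside the fragment.

Build each substitution into both formats. Express the fragments singly, with wild-type fragment and GFP controls sharing the leaf, and look for death after approximately three days. Test full-length versions with the autoactive partner, and separately with the normal partner plus its effector, if known. Check all proteins by immunoblot ahead of collapse.

Shortlist every variant that accumulates normally yet reproducibly weakens death in either assay.

Support for this approach is limited and comes from Arabidopsis RPS4, so include a neutral variant if available. Before developing markers for discordant alleles, cross those lines to partner-null and double-null plants if you can obtain them. Autoimmune and healthy progeny, respectively, confirm causation.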